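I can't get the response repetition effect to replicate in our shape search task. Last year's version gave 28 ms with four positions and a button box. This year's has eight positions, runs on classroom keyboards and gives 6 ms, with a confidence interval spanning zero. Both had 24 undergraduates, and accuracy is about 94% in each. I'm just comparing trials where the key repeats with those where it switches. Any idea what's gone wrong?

My best bet is that you've diluted the effect. Response repetition helps mainly when the target also repeats its position, and can cost time when it moves. With random placement, going from four positions to eight cuts position repeats from 25% to 12.5%.

Split both datasets by position repeat versus change, crossed with key repeat versus switch, dropping errors and post-error trials. Halving alone predicts about 14 ms, so check whether distant moves add a cost, and whether the years reliably differ.

If the same-position benefit survives, nothing is broken. Return to four positions, or collect at least 50 trials per cell. If it has shrunk too, compare intertrial intervals and finger assignments, then retest with the button box. Keyboard lag itself is an unlikely culprit, since it affects both conditions alike.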